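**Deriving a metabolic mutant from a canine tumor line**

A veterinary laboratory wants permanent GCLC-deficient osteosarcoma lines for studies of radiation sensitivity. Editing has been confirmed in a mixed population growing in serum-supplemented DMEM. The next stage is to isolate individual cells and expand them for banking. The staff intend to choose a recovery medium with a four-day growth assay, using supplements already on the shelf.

A short assay can approve a medium that fails at cloning. Without GCLC, cells may grow for days on plain glutathione yet leave almost no colonies unless β-mercaptoethanol is also supplied.

The starting medium should therefore contain both 3 mM reduced glutathione and 100 µM β-mercaptoethanol. For 100 mL, use 92 mg of glutathione, freshly dissolved in water, and 182 µL of 55 mM β-mercaptoethanol. Use this medium for isolation and all later passages, and allow slow colonies time to appear. Verify the deletion by sequence and protein loss. Intracellular glutathione stays low even in rescued cells.

Two tempting substitutes are unreliable. Ferroptosis protection seems logical because GPX4 uses glutathione, but GCLC-null pancreatic cancer cells die chiefly through apoptosis. Glutathione ethyl ester may leave the intracellular pool empty.

These doses are not established optima, the evidence comes from two pancreatic lines, and laboratories disagree. Check the recipe in canine cells by plating 1,000–3,000 knockouts per 60 mm dish, with each candidate medium beside the combination. Score colonies at 10 and 17 days.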